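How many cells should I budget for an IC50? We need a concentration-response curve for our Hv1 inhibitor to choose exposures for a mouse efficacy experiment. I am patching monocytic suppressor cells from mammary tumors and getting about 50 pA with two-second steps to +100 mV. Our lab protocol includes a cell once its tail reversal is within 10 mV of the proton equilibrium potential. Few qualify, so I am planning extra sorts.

**Best answer:** Drop that inclusion rule before booking more sorts. Leftover leak pulls tiny tails toward a reversal of zero, so valid cells fail. Repeated long steps may also shorten your recordings.

With well-buffered, impermeant-ion solutions at pH 6.2 inside and 7.4 outside, hold at −80 mV. Run two-second ramps from −60 to +150 mV every 10–15 seconds. Subtract from each sweep its own straight line, fitted over the subthreshold −60 to −30 mV region, and read +145 mV. Otherwise leak becomes a false floor on your curve.

Keep stable cells whose signal clearly exceeds subtraction error and shrinks reversibly at bath pH 6.4, 6.2 and 5.7. Test one or two concentrations per cell at pH 7.4. End with 200 µM ClGBI, which should remove around 75%.

Pool plateau drug/baseline fractions, compared with time-matched vehicle, to fit the curve, and budget cells from your pilot scatter. Call the IC50 apparent, since altered gating can imitate block on ramps. These settings rest on one tumor model, so try them on a few cells first.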